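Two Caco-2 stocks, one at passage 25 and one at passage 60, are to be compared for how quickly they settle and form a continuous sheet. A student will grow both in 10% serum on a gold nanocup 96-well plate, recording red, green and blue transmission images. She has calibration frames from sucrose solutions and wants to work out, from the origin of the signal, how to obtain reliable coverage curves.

Begin with a single pixel. Its intensity follows the refractive index in a very shallow layer above the gold. For small changes,

I = B + S × f × Δn,

where B is the cell-free background, S is the channel's sensitivity, f is the fraction of that layer filled by cells, and Δn is the index difference between cells and medium. Since Δn is essentially fixed, the protocol follows from the other terms.

1. Increase f, which matters most. Bare gold appears to offer the closest contact, yet with only serum to hold them, cells spread poorly and remain largely outside the layer. Positively charged polyethyleneimine (PEI) pulls them close, typically giving Caco-2 better attachment and more signal than bare gold, collagen IV or poly-L-lysine. Treat all assay wells and blanks with 50 µL of sterile 100 µg/mL PEI for two hours at 37°C. Higher concentrations add little because the response saturates. Two sterile water washes remove the toxic unbound fraction.
2. Establish B. Both polymer and medium shift it, so equilibrate the coated wells in warm medium before recording the baseline.
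3. Give enough pixels a nonzero f. At 10,000 cells per well, occupied pixels are sparse, whereas 20,000 provide a stable signal. Replace the medium with 100 µL containing 20,000 cells, and photograph every 15 minutes for 72 hours.
4. Maximise S by picking the colour that changes most across the sucrose frames.
5. Subtract mean cell-free background from I in every frame. The share of pixels differing clearly from blank noise estimates coverage, and the size of the difference gives amplitude.
6. Test the interpretation. Coated blanks should not drift, and crystal violet should confirm that the plateau near 72 hours means full coverage.

The equation cannot predict the size of the benefit, and laboratories disagree about it. Seed both stocks on some bare wells to check it, and to see whether PEI hides a difference between passages.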